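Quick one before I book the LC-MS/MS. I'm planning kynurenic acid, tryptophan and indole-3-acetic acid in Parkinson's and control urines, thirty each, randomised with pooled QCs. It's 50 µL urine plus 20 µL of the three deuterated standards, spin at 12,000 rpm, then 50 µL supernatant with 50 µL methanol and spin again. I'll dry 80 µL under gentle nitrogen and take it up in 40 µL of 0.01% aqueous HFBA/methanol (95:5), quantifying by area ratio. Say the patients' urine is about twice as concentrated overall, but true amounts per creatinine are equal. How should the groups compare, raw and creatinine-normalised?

The first thing I'd weigh is loss during preparation, through binding to precipitated protein, drying or incomplete redissolution. To distort your comparison, it would have to affect analyte and deuterated standard differently, and do so unequally between groups. Your standards go in before either spin, so they share those losses and the area ratio corrects for them. Urine normally has little protein, these compounds are essentially nonvolatile under gentle nitrogen, and the amounts involved should redissolve in 40 µL. Even losing half would mainly cost you signal.

The more concentrated patient urine could also suppress ionisation more, particularly with HFBA present. Each standard should nearly co-elute with its analyte and be suppressed similarly, though. A slight deuterium retention shift might leave a bias of roughly a few percent, far short of hiding a twofold difference. You can see the extent of suppression in the standards' areas, and should make sure your calibration covers the most concentrated urines.

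Expect all three raw concentrations to be about twice as high in the patients, and the creatinine-normalised values to be about equal, with a patient-to-control ratio near 1. The raw difference would reflect urine concentration alone. Measure creatinine on an untreated aliquot of each urine, use the normalised values for the group comparison, and go ahead and book the instrument.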